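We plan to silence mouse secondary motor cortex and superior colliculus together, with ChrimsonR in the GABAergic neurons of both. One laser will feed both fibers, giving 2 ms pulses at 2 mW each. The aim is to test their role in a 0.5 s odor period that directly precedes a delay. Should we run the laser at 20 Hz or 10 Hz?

You are applying one setting to two circuits while asking a question about timing. Circuits differ in how much drive silences them, and surplus drive can keep one quiet after stimulation stops. A rate that suits the colliculus could thus hold the cortex down into your delay, making a memory deficit look like an odor-period deficit.

Use 10 Hz, subject to awake recordings from each region. Cortical suppression through ChrimsonR can last surprisingly long, for reasons unknown, so 10 Hz can suffice there and faster trains can spill over. The colliculus tends to need 20 Hz. Ideally each gets its own lowest fully silencing rate, but with one laser, take the lower rate to protect your timing. Report the colliculus as partly silenced, and compare only with single-region trials at those same settings.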